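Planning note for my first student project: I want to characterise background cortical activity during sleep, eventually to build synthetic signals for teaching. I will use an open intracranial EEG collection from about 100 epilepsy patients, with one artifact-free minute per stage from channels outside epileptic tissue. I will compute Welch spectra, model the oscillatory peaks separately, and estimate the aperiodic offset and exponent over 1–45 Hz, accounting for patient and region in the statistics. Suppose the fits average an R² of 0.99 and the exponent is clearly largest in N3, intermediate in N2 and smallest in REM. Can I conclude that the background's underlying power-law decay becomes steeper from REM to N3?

Your data are a reasonable starting point. A clean minute gives enough Welch segments to estimate a spectrum down to 1 Hz, and accounting for patient and region avoids treating channels as independent people. Epilepsy and medication limit generalisation, but excluding epileptic tissue and comparing stages within patients reduce those concerns. Modelling peaks separately should handle spindles, although N3 slow waves at the lower boundary are harder to separate.

The more consequential step is reducing what remains to an offset and an exponent. That assumes a single straight line on log-log axes, whereas intracranial spectra often have a knee within 1–45 Hz, being flatter below it and steeper above. Your model has no parameter for that bend, so its position gets absorbed into the exponent. Imagine two spectra with exactly the same high-frequency decay, one bending at 2 Hz and the other at 12 Hz. The first falls across almost your whole range and will receive the larger exponent. A knee moving downward from REM through N2 to N3 could therefore produce your ordering with no change in the underlying power law.

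An R² of 0.99 does not exclude this. Power falls so much across the range that an approximate line captures most of the variance, and broad fitted peaks can absorb the leftover curvature. Having 100 patients would just make the biased estimate more precise. The distinction also matters for your synthetic signals, since moving a knee changes a characteristic timescale, which a pure power law lacks.

You could conclude that the fitted 1–45 Hz slope steepens, but calling that a steeper underlying decay risks mistaking a moving knee for a changing exponent. Refit the same spectra with a knee parameter and compare the residuals across frequency for each stage. Make the stronger claim only if the exponent ordering survives with the knee free to move.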